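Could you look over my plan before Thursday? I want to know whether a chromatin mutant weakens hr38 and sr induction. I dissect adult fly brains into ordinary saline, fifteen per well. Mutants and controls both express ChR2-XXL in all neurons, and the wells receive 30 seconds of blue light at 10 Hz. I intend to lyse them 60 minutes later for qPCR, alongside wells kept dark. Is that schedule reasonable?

Yes, keep your 60-minute harvest. An hour is too early when dissected brains are stimulated with high KCl, which induces these genes slowly and needs about 90 minutes. Your stimulus is light, and optogenetically driven brains respond well within the hour even after dissection.

Stagger the wells so that each gets the same interval, and lyse its dark partner at the same time. Normalize hr38 and sr to a stable reference transcript, calculate light-versus-dark induction within each genotype, and compare those values across independent biological replicates.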